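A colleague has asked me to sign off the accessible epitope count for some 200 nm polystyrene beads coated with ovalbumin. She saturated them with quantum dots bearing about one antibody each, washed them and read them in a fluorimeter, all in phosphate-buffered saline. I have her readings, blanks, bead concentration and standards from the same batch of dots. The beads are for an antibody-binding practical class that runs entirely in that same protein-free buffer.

Would her count hold where the beads will be used? Buffer counts can be ten to twenty times too high when binding has to happen in concentrated serum or plasma, probably because loosely associated proteins cover the epitopes. These beads will only ever meet the buffer she measured them in, so nothing is there to cover them, and her measurement is the right one.

I will subtract the blank, convert fluorescence to dot concentration using the standards, and divide by bead concentration. That figure goes on the label as approximate accessible epitopes per bead in buffer.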